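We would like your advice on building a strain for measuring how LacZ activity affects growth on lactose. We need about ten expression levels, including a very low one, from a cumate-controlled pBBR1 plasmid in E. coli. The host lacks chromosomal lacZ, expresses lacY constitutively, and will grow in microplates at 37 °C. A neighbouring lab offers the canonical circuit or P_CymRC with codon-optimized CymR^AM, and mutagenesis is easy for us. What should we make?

Background from the host's own enzyme is the obvious worry, and your deletion disposes of it.

You are, though, about to select a controller whose floor and intermediate settings matter more than its response to small doses. An engineered version is not necessarily superior on every count. Greater sensitivity can bring weaker repression with it, even when the altered residues are away from the part that binds DNA.

If you took CymR^AM as supplied, the uninduced cells would have extra LacZ with which to feed themselves. Your ten levels would also have to fit into a smaller dose window. You could lose the steep beginning of the growth curve, which is probably the part you most want.

On pBBR1, S110G and A171V increase basal expression and narrow titration, even in E. coli. Ask for the engineered cassette, keep its P_CymRC promoter and codon-optimized gene, and mutate the repressor back to Ser110 and Ala171. Do both, because each substitution raises leak on its own. The resulting CymR^GV, which has the wild-type residues despite its name, gives a tighter circuit than either one on offer. Titrate from a few micromolar to about 200 µM, extending upward if there is no plateau. Finally, assay LacZ in solvent-only cells against an enzyme-free control, and use that measured activity as your lowest point.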